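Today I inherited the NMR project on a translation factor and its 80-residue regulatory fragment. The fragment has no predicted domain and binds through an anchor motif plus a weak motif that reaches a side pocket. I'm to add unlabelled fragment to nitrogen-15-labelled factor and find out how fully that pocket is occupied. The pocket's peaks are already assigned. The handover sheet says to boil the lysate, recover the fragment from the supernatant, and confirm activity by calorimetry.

Boiling and then checking affinity is routine for disordered proteins, but it could pass a batch that fails at exactly the site I care about. Heat may destroy local structure that presents the two motifs together, and cooling need not rebuild it. The anchor would still give a good calorimetry curve, and I would mistake a mostly empty side pocket for biology.

I'll therefore lyse on ice with lysozyme and purify without heat, urea or guanidine. A construct missing the weak motif and another with a disabled anchor will get identical treatment.

Calorimetry can still supply overall affinity, since it involves no washing. For occupancy, I'll follow the side pocket's own peaks separately from those at the anchor site. The deletion will show what anchoring alone does to them, and saturating with a weak-motif peptide should give me a filled-pocket reference.

There is little evidence on how many fragments behave this way, so I'll also boil one aliquot and verify its mass. If its anchor-site changes persist while its pocket changes shrink, boiling comes off the sheet for good.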